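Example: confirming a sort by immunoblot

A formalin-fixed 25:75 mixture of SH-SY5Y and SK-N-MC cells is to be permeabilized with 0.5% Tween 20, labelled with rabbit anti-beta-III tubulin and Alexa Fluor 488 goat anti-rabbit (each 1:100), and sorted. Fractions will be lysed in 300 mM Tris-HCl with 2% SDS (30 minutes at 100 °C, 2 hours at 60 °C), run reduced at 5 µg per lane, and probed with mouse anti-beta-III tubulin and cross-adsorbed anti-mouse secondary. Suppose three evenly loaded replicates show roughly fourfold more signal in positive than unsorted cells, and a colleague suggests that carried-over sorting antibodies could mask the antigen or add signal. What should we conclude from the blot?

If this blot had misled me despite even loading and consistent replicates, the likeliest hidden cause would be something travelling specifically with the positive cells. The sorting antibodies do that, and their reduced heavy chains run near 50 kDa, alongside beta-III tubulin.

To add signal, though, they must be detected. They are rabbit and goat antibodies, whereas the blot uses a cross-adsorbed anti-mouse secondary. Residual cross-reactivity would have to rival the real tubulin signal to create a fourfold difference, which is very unlikely. Any surviving Alexa Fluor 488 would matter only if I imaged the blot in that channel.

Could they mask the antigen instead? Boiling in 2% SDS followed by reduction unfolds the antibodies and releases them from tubulin. They were added after fixation, so they were not cross-linked in place. Masking would also tend to weaken the positive lane, rather than produce enrichment.

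I can check the size of the effect too. If SH-SY5Y cells supply nearly all the beta-III tubulin and the two lines contain similar protein per cell, going from 25% to nearly pure SH-SY5Y should give about four times the signal, as observed.

I would conclude that the sort strongly enriched the beta-III tubulin-positive cells, and that antibody carry-over is not a credible explanation. The roughly fourfold increase is consistent with a highly pure positive fraction, although it does not give an exact purity.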